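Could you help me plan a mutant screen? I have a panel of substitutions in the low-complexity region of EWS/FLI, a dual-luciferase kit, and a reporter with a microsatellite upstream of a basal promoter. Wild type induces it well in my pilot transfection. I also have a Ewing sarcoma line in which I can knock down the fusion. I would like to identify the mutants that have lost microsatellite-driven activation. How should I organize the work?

Build a second reporter before you start. Your present one can make a mutant look dead even though it activates the native promoter as well as wild type and retains some endogenous function.

Put roughly 1.6 kb of NR0B1 promoter, spanning the repeat and transcription start site, into a promoterless firefly vector. Use that same repeat allele in your isolated reporter, and make repeat-free copies of both to check repeat dependence.

Screen the entire panel on both, at matched protein levels, with wild type, empty vector and an EWS-domain deletion. For each reporter, divide firefly/Renilla by the empty-vector ratio to get F, then calculate (F_mutant − 1)/(F_wild-type − 1). Let the spread of the deletion replicates define failure.

Only mutants that fail both are inactive in these assays. Passing one means context-dependent, and passing both means active. Nobody knows how common the middle class is.

Then use your knockdown line to compare representatives of each class with wild-type rescue by RNA sequencing, since even a strong reporter result can accompany partial rescue. Assay transformation separately.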